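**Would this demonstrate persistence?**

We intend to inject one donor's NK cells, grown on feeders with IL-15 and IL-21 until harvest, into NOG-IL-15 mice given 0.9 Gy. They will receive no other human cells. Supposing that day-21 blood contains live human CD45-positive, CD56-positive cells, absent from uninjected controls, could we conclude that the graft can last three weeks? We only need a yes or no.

**Best answer**

Your cells go straight from stimulation into a test, and earlier conditions often linger. Yeast held longer in slow culture, for example, can survive a later near-starvation less well. Freshly expanded NK cells can similarly bring trouble with them, causing acute weight loss that two to four cytokine-free days may prevent. Reports are mixed, so check your routine welfare weights for it.

To distort a conclusion, though, that reaction must alter a comparison or a rate. You are claiming only that persistence is possible, and weight loss cannot create human cells. So yes, those cells would be your graft or its descendants. Harvest and stain as planned.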